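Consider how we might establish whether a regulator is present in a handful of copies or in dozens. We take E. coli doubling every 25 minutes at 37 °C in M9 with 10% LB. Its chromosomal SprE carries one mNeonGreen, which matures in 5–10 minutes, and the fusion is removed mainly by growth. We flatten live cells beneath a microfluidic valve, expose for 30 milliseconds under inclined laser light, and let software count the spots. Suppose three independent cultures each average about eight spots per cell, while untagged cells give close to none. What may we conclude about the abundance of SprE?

Let's start with what spot counting needs. It works most naturally on sparse, slow molecules, such as membrane proteins, each carrying a working fluorophore. SprE is cytoplasmic, and in an unperturbed cell it would smear over much of the cell's width in 30 milliseconds. Flattening supplies the missing property, because it expels water, greatly slows diffusion and brings the cell into one focal plane. Seeing discrete spots, with almost none in untagged cells, tells us that this is working.

Next we ask how many tags are still dark, since fast growth keeps the protein pool young. Dilution runs at 0.69 divided by 25 minutes, or about 0.028 per minute. Maturation runs at roughly 0.07 to 0.2 per minute, depending on whether the quoted times are half-times or means. The fluorescent fraction is the maturation rate divided by the sum of the two rates, so about 70 to 90%. That turns eight into nine to eleven. To hide even three dozen molecules, maturation would have to take well over an hour, or the fusion would have to be degraded rapidly, and neither applies here.

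Finally, could several molecules be sharing a spot? We have roughly four square micrometres of flattened cell and a resolution near 0.3 micrometres, so at this density chance overlaps cost us perhaps a fifth of the count. Dozens of dispersed molecules would give a crowded, nearly continuous glow. Clusters would give unusually bright spots, but we have no particular reason to expect large SprE assemblies, and single-step bleaching would confirm their absence.

So we can conclude that SprE is a low-copy protein, with about eight detected molecules per cell and probably ten to fifteen in total. For the tagged strain in these growth conditions, that puts us at the handful end, well short of several dozen.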